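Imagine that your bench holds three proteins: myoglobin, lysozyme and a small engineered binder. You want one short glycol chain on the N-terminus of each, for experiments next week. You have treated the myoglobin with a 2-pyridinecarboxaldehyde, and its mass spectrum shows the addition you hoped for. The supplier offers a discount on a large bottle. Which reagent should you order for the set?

Order small amounts of several, and try each on every protein. Your first candidate is sensible, but selectivity and lifetime belong to the pairing. On another protein, it may stick somewhere that is neither terminus nor lysine, and we don't know how common that is. Mass counts labels without locating them. So compare spectra before and after dialysis, and if extra labels persist, map the singly labeled product or change reagent. Keep dialyzing for a week at storage and working temperatures. Then buy whatever leaves each protein with the most correctly placed single label.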